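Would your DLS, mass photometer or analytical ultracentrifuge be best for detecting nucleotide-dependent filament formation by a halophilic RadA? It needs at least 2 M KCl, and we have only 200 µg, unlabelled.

DLS is the best first choice. It tolerates 2 M KCl, needs no label and is very sensitive to filaments. Mass photometry usually needs dilution below about 100 nM, where filaments may fall apart.

In a low-volume cuvette, 20 µL at 0.5 mg/mL costs just 10 µg. Filter the buffers, spin the protein before adding nucleotide, and compare these with 5 to 10 mM MgCl2 for 30 minutes at constant temperature:

- Protein alone gives the baseline, which may already include rings.
- ADP at 1 mM tests whether the triphosphate matters.
- ATP at 1 mM tests assembly, with AMP-PNP alongside in case hydrolysis makes it transient.
- ATP plus ssDNA, at three nucleotides per monomer, tests whether DNA is required. Include a DNA-only blank.

Look for intensity and apparent size rising together. Enter your buffer's viscosity and refractive index, and make every addition in matching KCl so the salt never dips.

If nothing changes, reread at three hours, then check for pelleting by ultracentrifugation, since short or unstable filaments may scatter weakly. Crowding with about 17% PEG 8000 might bundle them into stronger scatterers, though that's uncertain for RadA. Compare intensity against matched ADP and protein-free controls, and watch for KCl crystals.

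DLS can't distinguish filaments from aggregates, though reversal with excess EDTA supports real assembly. Reserve about 120 µg for sedimentation velocity, which is better for resolving rings from short filaments. That covers two 400 µL cells at 0.15 mg/mL. Use interference optics with carefully matched reference buffer, since nucleotide swamps the UV absorbance, and correct for density and viscosity.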